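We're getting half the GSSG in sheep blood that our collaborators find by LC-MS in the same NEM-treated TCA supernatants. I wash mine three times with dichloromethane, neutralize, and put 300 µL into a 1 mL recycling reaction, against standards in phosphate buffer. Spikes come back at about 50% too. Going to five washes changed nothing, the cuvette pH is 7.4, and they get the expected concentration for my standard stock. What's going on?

The likeliest cause is the dichloromethane wash. Some solvent probably stays dissolved in the aqueous layer and inhibits glutathione reductase. At 300 µL per mL, that can roughly halve the rate for both native GSSG and spikes, while your standards never see it. Trichloroacetate comes second, since it also inhibits after neutralization.

To check, compare GSSG in phosphate buffer with the same amount added to three neutralized blanks: TCA alone, TCA washed with dichloromethane, and TCA plus NEM, also washed. Also spike a finished blood extract directly in the cuvette, testing both 300 and 100 µL of extract.

If washing slows the rate, switch to 1-octanol, which barely dissolves in water and leaves the enzyme nearly fully active. Shake the acidic supernatant with five volumes for two minutes, spin and discard the upper layer, three times in all. That suits about 2 mM NEM, so add a wash if you use more. No evaporation is needed.

Either way, take standards through the whole procedure from now on. That corrects the bias even with dichloromethane, but won't restore signal. If TCA is responsible, use less extract and read for longer, or wash three or four times with water-saturated diethyl ether, which removes both TCA and NEM. Evaporate residual ether in the hood and check that the rate recovers.

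If only the blood extract inhibits, calibrate by standard addition. If cuvette spikes recover fully, the loss is during workup, so check phase transfers and the dilution from neutralization. Residual NEM is unlikely, since five washes changed nothing.

Confirm the fix on a few of the shared supernatants before correcting any old results.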